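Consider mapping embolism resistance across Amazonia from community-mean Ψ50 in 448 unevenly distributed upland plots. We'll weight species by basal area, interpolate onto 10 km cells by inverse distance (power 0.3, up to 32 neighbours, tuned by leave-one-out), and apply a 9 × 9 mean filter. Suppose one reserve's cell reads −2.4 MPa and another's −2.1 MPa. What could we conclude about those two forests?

With a power of 0.3, our weights barely decline with distance: a plot 100 km away counts half as much as one 10 km away. If we had one plot at 10 km and 31 at around 100 km, the nearby plot would supply only about 6% of the estimate. Each cell is therefore close to a simple average of up to 32 plots, which may lie hundreds of kilometres away where sampling is sparse. The filter then averages again over a 90 × 90 km window.

This would matter little if neighbouring forests had similar Ψ50, but species composition changes over short distances with soil, topography and water table depth. Leave-one-out tuning does not restore that detail. Its choice of such a low power suggests that the nearest plot is little better a guide than more distant ones. Local departures from the regional mean could plausibly match our 0.3 MPa contrast, so the true difference between the reserves could be larger, absent or reversed.

We can say that the first reserve lies in a region whose sampled upland forests are estimated to be more embolism resistant on average, since their Ψ50 is more negative. We cannot conclude that the two forests themselves have those values, or confidently rank them. For that, we need basal area and hydraulic trait data from plots within each reserve.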